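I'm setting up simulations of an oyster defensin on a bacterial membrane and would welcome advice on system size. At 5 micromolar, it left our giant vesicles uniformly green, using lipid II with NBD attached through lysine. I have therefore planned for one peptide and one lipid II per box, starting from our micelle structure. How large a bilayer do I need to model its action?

Your box size depends on whether the defensin assembles, which remains open. Lysine-linked NBD can conceal clustering when a peptide contacts the stem, and a micelle structure cannot exclude such contact in membranes.

First, reimage using about 0.4 mol% lipid II labelled at the omega end of its tail, with the pentapeptide untouched. Next, check for assembly without any dye, using atomic force microscopy on bilayers containing either 1 mol% native lipid II or none. If lipid II-dependent assemblies appear, allow room for multiple complexes. If both tests are negative, one complex is a reasonable start.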